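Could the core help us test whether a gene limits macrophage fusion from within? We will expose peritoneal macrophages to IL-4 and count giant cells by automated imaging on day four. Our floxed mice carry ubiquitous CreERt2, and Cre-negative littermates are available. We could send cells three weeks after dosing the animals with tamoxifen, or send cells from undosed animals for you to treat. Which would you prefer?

The options differ in whether your groups live apart under different influences before we test them. Cells bring such experience into the assay. Sensitive Haemophilus strains from a low-heme starter, for example, give unreliable RNA in depleted medium before growth falters, probably because they bring too little in reserve.

With the first option, three weeks of altered signals from other tissues might change fusion, and you would place the gene's action in the wrong cell. That is only a suspicion for giant cells. However, marrow macrophages from globally deleted mice can make more osteoclasts in defined M-CSF and RANKL even when deletion in culture has no detectable effect. Such a phenotype may be all carry-over and cannot support an intrinsic role.

Please send undosed cells of both genotypes. We will split each preparation between vehicle and 4-hydroxytamoxifen, initially 300 nM for 72 hours, and check viability and target loss before adding IL-4. We will report the Cre-positive treatment effect minus the Cre-negative one.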